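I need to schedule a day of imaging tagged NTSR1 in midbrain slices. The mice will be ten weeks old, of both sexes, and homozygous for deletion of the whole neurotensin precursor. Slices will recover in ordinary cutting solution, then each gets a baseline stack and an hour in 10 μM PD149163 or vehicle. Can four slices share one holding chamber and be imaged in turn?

Tissue waiting for an agonist could be dosing itself meanwhile, narrowing my measured effect. It reminds me of bacterial medium whose protein digest delivers iron and so masks an added iron carrier. In normal midbrain, cutting probably releases neurotensin, and receptors internalize before the first image.

But the tissue has to make the peptide. These mice lack the precursor of both neurotensin and its relative neuromedin N, so there is none to release.

One ordinary chamber will do. I'll allow 30 minutes at 33 °C, hold at room temperature, and book four 75-minute slots, balancing the order of agonist and vehicle across mice.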